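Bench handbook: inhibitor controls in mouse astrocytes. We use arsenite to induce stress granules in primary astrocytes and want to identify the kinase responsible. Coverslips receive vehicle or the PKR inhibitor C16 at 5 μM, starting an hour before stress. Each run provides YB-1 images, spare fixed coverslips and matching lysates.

Calling granule loss "PKR dependence" could blame the wrong mechanism. This pretreatment can nearly eliminate granules while sparing eIF2α phosphorylation.

1. Stain HuR after C16, with and without arsenite, because C16, like actinomycin D, sends nuclear HuR and TIA-1 into the cytoplasm.
2. Divide each cell's mean nuclear intensity by its mean cytoplasmic intensity. Values below vehicle reveal the shift that accompanies suppression.
3. Blot phospho-eIF2α, since persistence places the block downstream or in parallel.

The association comes from one rat cell line and is correlative, so check it in astrocytes.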